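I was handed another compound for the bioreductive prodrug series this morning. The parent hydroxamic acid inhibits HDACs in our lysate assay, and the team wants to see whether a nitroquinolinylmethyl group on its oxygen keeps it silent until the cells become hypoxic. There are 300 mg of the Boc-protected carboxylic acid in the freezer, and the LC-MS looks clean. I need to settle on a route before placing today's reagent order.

I would normally couple the acid to the O-substituted hydroxylamine, an approach that falls down if that reagent is unstable. That happens with the 1-methyl-2-nitroimidazol-5-ylmethyl mask, for which I would alkylate the protected hydroxamic acid with the chloride instead. My mask is nitroquinolinylmethyl, though, and its hydroxylamine couples well, so I have no reason to reorder anything. I will prepare it through N-hydroxyphthalimide and couple with PyBOP and triethylamine in THF. That guarantees the oxygen linkage and should give about 60–90% before Boc removal.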